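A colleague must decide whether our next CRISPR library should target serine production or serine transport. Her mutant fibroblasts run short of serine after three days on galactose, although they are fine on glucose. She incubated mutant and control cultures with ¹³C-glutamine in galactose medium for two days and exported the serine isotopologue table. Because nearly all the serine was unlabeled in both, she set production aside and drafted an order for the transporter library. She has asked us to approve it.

Hold the order, because this experiment cannot rule out a production defect. Serine is made from 3-phosphoglycerate (3-PG), which receives little label from glutamine even over several days. Mostly unlabeled serine is therefore expected whether the pathway works or not. Labeled galactose is an uncertain substitute, since it enters glycolysis slowly.

The choice of library should rest on a short pulse of labeled glucose given to the galactose-adapted cells. Although the mutant is healthy when grown on glucose, a block established over days can outlast minutes of contact with it.

1. Establish the phenotype with 72 hours in unlabeled galactose. Plate the slower line more heavily to equalize cell numbers at extraction.
2. Test a few doses of [U-¹³C₆]glucose and take the lowest that gives good 3-PG labeling.
3. Add that dose as a small, concentrated spike. Do not rinse the cells or change their medium.
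4. Quench at 10 and 30 minutes, with three or more separate wells per line for each time.
5. Analyze 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
6. Remove the natural-abundance contribution and express M+3 as a share of M+0 through M+3 combined.
7. Verify that 3-PG is well and comparably labeled. If the lines differ, use product fraction divided by 3-PG fraction as a rough adjustment. Rely on the early samples if phosphoserine levels off, and on the late ones if medium serine dilutes the label.
8. Quantify the three pools in cultures that received no glucose.

Reduced product labeling, together with accumulated 3-PG and depleted phosphoserine and serine in unpulsed cells, would favor the production library. Normal labeling and a normal phosphoserine pool would make transport worth testing directly, though they would not prove it responsible. The pulse can overlook a defect that glucose reverses immediately, and it does not measure absolute flux on galactose. Experience with it is limited, so she should look for agreement between labeling and pools before ordering.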